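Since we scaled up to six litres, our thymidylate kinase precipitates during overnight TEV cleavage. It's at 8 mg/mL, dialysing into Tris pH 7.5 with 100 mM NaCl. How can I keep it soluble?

Your protein is probably too concentrated for so little salt, especially if the larger prep raised the concentration. Dilute to 1 to 2 mg/mL and cleave at 4 °C, dialysing into 50 mM Tris, 300 mM NaCl, 10% glycerol and 0.5 mM TCEP. Keep the pH about a unit from the cleaved protein's pI.

If it still clouds, consider these causes in order:

1. If it came off a nickel column, leached metal may aggregate it as the imidazole leaves. Add 1 mM EDTA to the fractions and desalt promptly, removing the EDTA before reverse nickel purification.
2. The unliganded kinase may be unstable. Try 0.5 to 1 mM dTMP, provided it suits your downstream work.
3. The tag may be keeping it soluble, particularly if it is MBP or SUMO. Suspect this if a sample without TEV stays clear, and try 50 mM each of arginine and glutamate, or leave the tag on.

Before committing the batch, test 50 µL aliquots overnight at 2 and 8 mg/mL, in 100 and 300 mM NaCl, with and without TEV. Spin them and compare supernatants and pellets on a gel.

The supernatant from your current prep is probably usable, so add salt to 300 mM and take it through gel filtration.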